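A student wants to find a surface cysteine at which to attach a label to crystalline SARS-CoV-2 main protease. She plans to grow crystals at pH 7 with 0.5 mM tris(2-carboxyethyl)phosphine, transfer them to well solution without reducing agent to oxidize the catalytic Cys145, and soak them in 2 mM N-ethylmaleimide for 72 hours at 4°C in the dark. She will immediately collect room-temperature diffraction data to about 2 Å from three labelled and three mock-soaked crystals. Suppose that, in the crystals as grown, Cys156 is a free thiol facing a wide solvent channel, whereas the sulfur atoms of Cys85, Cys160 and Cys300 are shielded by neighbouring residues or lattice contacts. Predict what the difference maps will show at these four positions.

Labelled and mock crystals share the same oxidation step and soak, so changes at Cys145 caused by air should largely cancel in the difference maps. What would not cancel is the loss of labelling if that step also oxidized Cys156. However, Cys145 is unusually reactive because of its active-site environment, and its oxidation does not propagate to distant thiols. Merely removing reductant is mild, and an ordinary surface cysteine without a nearby disulfide partner should remain mostly reduced. Most of Cys156 would have to oxidize before labelling to hide the adduct, which is unlikely.

Carried-over phosphine could consume N-ethylmaleimide, but it starts at only a quarter of the reagent concentration and is greatly diluted by transfer. At pH 7, 72 hours is ample for diffusion through wide channels and reaction, even at 4°C.

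The labelled-minus-mock maps should therefore show positive density extending from the Cys156 sulfur, consistent with a covalent N-ethylsuccinimide adduct, perhaps with weaker density for the mobile ethyl group. Cys85, Cys160 and Cys300 should show no convincing adduct density, because their sulfurs are shielded. Cys156 is the attachment site to choose in this crystal form.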